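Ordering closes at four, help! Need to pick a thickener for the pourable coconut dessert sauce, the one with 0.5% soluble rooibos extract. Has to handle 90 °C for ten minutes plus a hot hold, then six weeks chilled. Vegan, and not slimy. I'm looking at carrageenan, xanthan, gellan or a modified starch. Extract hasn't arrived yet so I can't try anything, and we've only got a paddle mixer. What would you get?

Get the modified starch, specifically a cook-up, cross-linked and stabilised waxy maize (E1442, hydroxypropyl distarch phosphate). It's vegan, tolerates heating and hot holding, resists weeping when chilled and pours smoothly without sliminess. It also disperses easily with a paddle, and I wouldn't expect 0.5% rooibos to trouble it. Tapioca E1442 or waxy maize E1422 would do if it's out of stock. Avoid instant grades, which lump easily.

Start at 2.5% of batch weight. Slurry it in cold liquid and stir while heating, and your ten minutes at 90 °C should cook it out. If the sauce is very sweet, add most of the sugar after it thickens, since sugar delays swelling.

Add a small bag of xanthan as a backup. If the coconut fat rises, 0.05 to 0.1%, blended with sugar first, should slow that without turning slimy. I'd skip carrageenan and gellan, as both can set on chilling. Carrageenan also breaks down when held hot in acid, and some soluble extracts may be acidified for stability. Yours may not be, so check the sauce's pH once it's in, but the starch should cope either way.

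While you wait for the extract, try 2, 2.5 and 3% starch in the plain base and judge the pour after a night in the fridge, when it will be thicker. The six-week life needs its own safety validation, as that heat treatment won't kill all spores, but that needn't hold up today's order.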